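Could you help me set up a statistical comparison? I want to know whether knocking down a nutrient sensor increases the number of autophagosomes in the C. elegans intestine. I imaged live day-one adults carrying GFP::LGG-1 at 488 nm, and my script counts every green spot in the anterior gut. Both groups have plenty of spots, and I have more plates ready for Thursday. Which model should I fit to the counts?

Secure the counts before modeling them. Gut granules also fluoresce at 488 nm, so a knockdown that changes granules could appear to change autophagy. Brief heat fixation nearly eliminates their signal, while reporters anchored in autophagic membranes generally stay bright and in place.

On Thursday, rinse the adults in S medium without levamisole and leave them in a minimal volume. Add about 1 ml of 95°C water, cool promptly, and return them to S medium. Pilot exposures from a few seconds to a minute, keeping the shortest that clears the granules.

Image fixed worms and live siblings that day with identical settings, including untagged worms from both treatments. Your script should find almost no spots in fixed, untagged intestines. The method rests on small samples, so confirm that LGG-1 puncta keep their pattern and brightness in granule-free regions. Soluble GFP may fade, so recheck your detection threshold.

Then count spots per fixed animal and fit a negative binomial model, with treatment and experimental day as predictors and log imaged volume as an offset.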